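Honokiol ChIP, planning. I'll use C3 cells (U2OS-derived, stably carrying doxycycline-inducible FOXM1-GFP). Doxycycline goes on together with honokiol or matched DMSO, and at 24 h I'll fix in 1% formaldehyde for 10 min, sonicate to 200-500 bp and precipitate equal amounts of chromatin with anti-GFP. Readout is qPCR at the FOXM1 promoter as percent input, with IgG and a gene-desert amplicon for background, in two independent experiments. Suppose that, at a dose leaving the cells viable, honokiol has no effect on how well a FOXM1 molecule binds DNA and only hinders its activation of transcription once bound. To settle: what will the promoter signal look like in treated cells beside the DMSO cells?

The promoter signal should be about the same in treated and DMSO cells, with both above the IgG and gene-desert backgrounds.

ChIP reports how much FOXM1-GFP is sitting on the promoter when the formaldehyde goes in. A molecule that is bound but unable to activate transcription will still crosslink and come down with anti-GFP, so percent input should hold even as target transcripts fall.

Occupancy also depends on protein supply, and honokiol is present for the whole induction. Could treated cells simply make less fusion protein? That would require the drug to inhibit the doxycycline system, depress expression generally or destabilise the protein. Those would all be additional activities, and I am supposing a tolerated dose that only hinders activation by bound FOXM1. The one route that follows from that mechanism is autoregulation, since FOXM1 stimulates its own promoter and endogenous protein may therefore decline. But the fusion is driven by a doxycycline-responsive promoter outside that loop, and it is the only form the antibody recovers. Both arms get the same doxycycline for the same 24 h, so they should contain similar amounts. Losing some endogenous competitor would, if anything, nudge the GFP signal upward.

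I therefore expect a treated-to-DMSO ratio near 1 in both experiments, within ordinary ChIP scatter. Unchanged occupancy is just what an inhibitor acting after DNA binding should give.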